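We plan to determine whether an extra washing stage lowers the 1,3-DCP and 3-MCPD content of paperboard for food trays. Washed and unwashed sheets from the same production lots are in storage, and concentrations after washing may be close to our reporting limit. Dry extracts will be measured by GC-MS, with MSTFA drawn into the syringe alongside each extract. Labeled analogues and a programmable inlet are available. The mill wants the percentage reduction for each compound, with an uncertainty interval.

The usual approach would be to inject at 200–250 °C and trust the internal standards, but they cannot restore a peak lost in noise. MSTFA boils near 130 °C and probably leaves a hot liner before silylation finishes. Washed sheets could then read as nondetects, leaving the reduction unmeasurable. We will therefore settle the injection first.

1. We will prepare a reference from equal volumes of standard and MSTFA, heated at 70 °C for 60 minutes with the septum unpierced to retain volatile derivatives.

2. We will co-inject 1 µL of MSTFA, 0.2 µL of air and 1 µL of standard, using propylene carbonate keeper and a deactivated retention gap. Initial conditions will be a 100 °C inlet, 60 seconds splitless, helium at 1.5 mL/min and a 60 °C oven.

3. We will scan from 50 to 250 °C with four replicates per setting. The optimum should lie near 100 °C, since colder liners react and transfer poorly. This check is necessary because the evidence is narrow and other laboratories report mixed outcomes.

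4. We will calculate apparent yield as co-injection area divided by reference area, corrected to equal injected amounts. We will use raw areas because analogue ratios conceal losses. Yields below half are likely even at the optimum.

5. We will test a ramp from 60 to 250 °C at 2 °C/s with 120 seconds splitless, which may raise yields to half or better. The poorer analyte's yield and precision will govern the choice.

6. We will add both labeled analogues before extraction and inject calibrants identically, so that partial conversion still gives accurate concentrations.

7. We will check paperboard spikes at the reporting limit and run blanks after high standards, since a cool inlet can accumulate residues. If sensitivity remains inadequate, we will derivatize in vials at 70 °C for at least 45 minutes.

8. We will calculate each lot's reduction as 100 × (1 − washed/unwashed) and report the mean with a confidence interval across lots. Lots with washed values below the reporting limit will be reported as bounds.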